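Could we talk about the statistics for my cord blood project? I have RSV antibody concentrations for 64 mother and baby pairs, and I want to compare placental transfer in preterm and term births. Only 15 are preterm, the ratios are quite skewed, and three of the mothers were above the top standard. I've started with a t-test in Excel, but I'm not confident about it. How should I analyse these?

I'd use Welch's t-test on the logged cord to maternal ratios. Logging usually deals with the skew, and Welch's version allows unequal variances, which matters with groups of 15 and 49.

First, re-assay the three high mothers at a greater dilution, ideally alongside their cord samples. If you can't, assign the upper limit, corrected for dilution, and report the analysis with and without them. That substitution overestimates their ratios, while dropping them also risks bias because mothers with high levels often transfer proportionally less.

In Excel, calculate =LN(cord/maternal) for each pair, then use =T.TEST(preterm_range,term_range,2,3) on those values. Applying EXP to each group's average gives its geometric mean transfer ratio. Report both, plus the preterm to term ratio and its 95% confidence interval. The free program jamovi gives the log difference and its limits, which you exponentiate.

Plot every point, and if the logs still have marked outliers, check your conclusion with a Mann-Whitney test. As a secondary analysis, regress log cord concentration on log maternal concentration and gestational age in weeks, which uses more information than two categories.

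Check for twins too, since they aren't independent, and keep one per mother or average them. With only 15 preterm pairs, a nonsignificant result won't establish that transfer is equal.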